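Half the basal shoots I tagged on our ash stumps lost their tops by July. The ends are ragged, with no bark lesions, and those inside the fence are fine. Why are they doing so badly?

They are almost certainly being browsed, most likely by deer. Deer lack upper incisors and leave torn ends, whereas dieback or frost would also strike inside the fence.

1. Confirm the culprit from droppings and hoofprints, or leave a trail camera out for two weeks. Sheep tear shoots similarly, while rabbits and hares make clean, slanting cuts.
2. Protect the exposed stumps now with staked mesh cages, 1.5 m tall for roe or muntjac and 1.8 m for larger deer. Piled brash is cheaper but less reliable.
3. Keep the protection on for two or three seasons, until the leaders are out of reach. Most stumps should resprout, but repeated browsing can kill them.

Keep your tags on and record browsing separately, so these losses aren't counted as dieback.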